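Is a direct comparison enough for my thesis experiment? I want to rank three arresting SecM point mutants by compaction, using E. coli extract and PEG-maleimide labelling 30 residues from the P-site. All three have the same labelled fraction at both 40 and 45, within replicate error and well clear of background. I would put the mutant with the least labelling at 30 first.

Yes, it is enough. Rankings can go wrong when constructs reach different maximum labelling outside the tunnel, since a chain that labels poorly everywhere can pass for a protected one. Your outer positions show that all three share one plateau, with plenty of signal. Correcting for it would just divide every value by the same number, and the order would stay put. Position 30 is near the exit, where tighter packing reduces access. Label the three side by side with replicates, and rank the least labelled as the most compact.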